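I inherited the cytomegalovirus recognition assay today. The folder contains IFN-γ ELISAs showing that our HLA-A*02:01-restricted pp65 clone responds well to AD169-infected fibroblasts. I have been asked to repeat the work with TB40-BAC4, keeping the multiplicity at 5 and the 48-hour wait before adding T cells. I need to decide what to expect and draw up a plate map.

The natural move is to trim the AD169 numbers a little, but that could predict a healthy signal where there is none. AD169's apparent indifference to US11 probably comes from its huge pp65 delivery. TB40-BAC4 keeps US11, so I could see baseline release despite its missing US2, US3 and US6. I cannot count on IFN-γ to rescue it.

I will therefore read those wells neat and make sure a blank is interpretable. I need uninfected, peptide-loaded and AD169 targets from one line carrying both A\*02:01 and C\*07:02. I also want a C\*07:02-restricted IE-1 clone on the infected cells. To strengthen that control, I will give 300 U/mL IFN-γ for 72 hours before infection and wash before co-culture.

My score will be (infected − uninfected) / (peptide-loaded − uninfected). Near zero, with peptide and IE-1 responses intact, suggests poor pp65 presentation, though it would not prove US11 responsible.

Other groups get mixed outcomes, including responses from engineered cells in continuous co-culture. I will check timing, dose and effectors independently using a single stock.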